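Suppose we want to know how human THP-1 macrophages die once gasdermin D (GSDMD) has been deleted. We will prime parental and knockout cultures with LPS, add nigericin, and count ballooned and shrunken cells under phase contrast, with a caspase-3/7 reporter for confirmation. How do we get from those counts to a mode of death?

Shape reflects the trigger as well as the death machinery. In GSDMD-deficient mouse marrow-derived macrophages, nigericin can produce swelling despite active apoptotic caspases, whereas ATP produces shrinkage. Pyroptotic cells also become reporter-positive, so positivity cannot decide.

Labs' results vary, and human cells need their own comparison. Film both lines with 20 µM nigericin or 5 mM ATP, counting reporter signal well before propidium iodide entry as support for apoptosis. If reporter-positive knockouts swell with nigericin but shrink with ATP, and an NLRP3 inhibitor prevents lasting fragmentation, count shapes using ATP.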